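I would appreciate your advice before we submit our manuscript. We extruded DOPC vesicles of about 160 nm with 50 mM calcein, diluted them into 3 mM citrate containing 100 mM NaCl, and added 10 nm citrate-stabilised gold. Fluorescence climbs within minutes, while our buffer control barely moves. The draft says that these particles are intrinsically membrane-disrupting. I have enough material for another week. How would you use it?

Gold of this kind can release calcein rapidly in saline, yet cluster on and bend the same bilayer in low salt with almost no leakage. Your control lacks gold, so it would look quiet even if both ingredients were essential. Spend most of the week finding out whether they are.

1. Pass one vesicle batch through a size-exclusion column into buffered sucrose.
2. Measure the loading solution's osmolarity and match a sucrose medium and an NaCl medium to it, both in 3 mM citrate at the same pH.
3. Follow fluorescence with and without gold in both, at your existing particle-to-lipid ratio. This is the deciding experiment.
4. Add Triton and compute 100 × (F − Fblank)/(FTriton − Fblank) against the corresponding blank.
5. Test for protection by sucrose by omitting both osmolytes, with a blank for osmotic leakage.
6. Examine binding by electron microscopy, and aggregation by light scattering and the plasmon peak, in each medium.

If release needs NaCl, replace "intrinsically membrane-disrupting" with a statement of salt-dependent leakage. That remains physiologically relevant, but leave the mechanism open and limit the claim to your particle size and salt concentration.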